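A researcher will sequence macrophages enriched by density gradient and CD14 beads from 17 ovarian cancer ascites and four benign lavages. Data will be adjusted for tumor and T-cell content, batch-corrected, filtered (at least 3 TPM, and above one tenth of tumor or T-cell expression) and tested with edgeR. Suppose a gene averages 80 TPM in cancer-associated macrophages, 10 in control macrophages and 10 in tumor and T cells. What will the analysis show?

My first thought is that tumor cells carried through the beads would appear only in the cancer samples and could create false upregulation. For this gene, though, they express just 10 TPM, and mixing them with macrophages at 10 cannot produce 80. Carryover can only dilute the signal. If, say, 10% of the RNA came from tumor or T cells, I would see about 73 TPM before adjustment, and even 30% would leave 59. The adjustment should move that back towards 80.

I also wonder whether four controls are enough. They limit precision, but an eightfold difference is large against ordinary donor variation, and edgeR shares dispersion information across genes. The gene would have to be exceptionally erratic to be missed, and nothing here suggests that.

The filters pose no obstacle, since 80 TPM is far above both the 3 TPM floor and the contamination cutoff of 1 TPM. Even the control value clears both.

I therefore expect the gene to be retained and called significantly upregulated in cancer-associated macrophages, at roughly eightfold, or a log2 fold change near 3. That would reflect a real difference in macrophage expression.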